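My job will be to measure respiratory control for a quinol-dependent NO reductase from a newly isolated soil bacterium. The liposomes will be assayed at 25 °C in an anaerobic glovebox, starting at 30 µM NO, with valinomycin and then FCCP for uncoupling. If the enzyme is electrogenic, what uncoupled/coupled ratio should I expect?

The usual worry is oxygen consuming NO, but the glovebox deals with that.

Predicting a ratio above 1 assumes that my additives act only where intended. A drug with another route to the outcome can enlarge, cancel or reverse the expected change. Ivermectin, used to silence neurons through an engineered channel, keeps mice awake at high doses even when they lack that channel.

My other route would be direct inhibition. Valinomycin costs a related reductase about 30% of its activity, which would turn a ratio of 2 into 1.4 and could conceal weaker coupling entirely. For this enzyme that is only a suspicion, so I can't promise a number.

My equivalent of the channel-free mouse is enzyme in detergent, without any gradient. I will test both ionophores there, singly and together, against solvent, and include 10 µM CCCP as an alternative. Whichever protonophore spares activity will be used alone on fresh liposomes. In case high NO selectively restrains uncoupled turnover here too, I will follow separate traces to exhaustion and compare slopes at equal NO, looking first around 5–10 µM.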